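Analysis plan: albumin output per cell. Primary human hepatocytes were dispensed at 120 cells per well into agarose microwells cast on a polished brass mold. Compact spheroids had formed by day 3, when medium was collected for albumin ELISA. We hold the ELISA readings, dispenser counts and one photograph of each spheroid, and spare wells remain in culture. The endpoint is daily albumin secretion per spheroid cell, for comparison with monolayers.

The denominator will be measured, because 120 is only an upper bound. Withdrawing even a polished mold can roughen non-adhesive agarose enough to strand a tenth to half of the cells, mostly for days. That range is weakly established and will not serve as a correction. We will image several wells per casting from rim to bottom, subtract cells outside the spheroid from cells delivered, and cross-check against spheroid nuclei. Clear walls will justify using the delivered count. Otherwise, we will report both numbers and note that stranded cells may also contribute albumin.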